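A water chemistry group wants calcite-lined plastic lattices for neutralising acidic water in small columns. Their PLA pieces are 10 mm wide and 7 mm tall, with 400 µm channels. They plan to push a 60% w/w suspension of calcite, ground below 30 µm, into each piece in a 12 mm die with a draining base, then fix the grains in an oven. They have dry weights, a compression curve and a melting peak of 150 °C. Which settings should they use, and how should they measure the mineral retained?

The draining base gives the plunger two things to do: drive suspension into the channels, or squeeze water out of it. The settings follow from that competition.

A stroke of length L at speed v lasts t = L/v. For 5 mm, that is five minutes at 1 mm/min and three seconds at 100 mm/min. If the suspension starts with mass M and loses water of mass w, its solids fraction becomes 0.60M/(M − w). Losing a quarter of the water therefore raises it to about 67%, and concentrated suspensions thicken steeply as solids rise. A long stroke allows more loss before filling, so the paste can stall outside channels far wider than its grains. That paste still bears load, which is why reaching the set force proves little.

This argues for a brief stroke, as follows.

1. Choose a force below yield on the compression curve. Nominal pressure is force divided by bore area, so 1200 N here gives about 10 MPa.
2. Add about 1 mL of suspension. Press in displacement control at 100–200 mm/min right up to that force, then stop. Expect scarce coating at the customary 1–5 mm/min.
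3. Check overshoot on a spare, and correct it by lowering the stop trigger first.
4. Leave the packed powder around the struts for support, and heat at 155 °C for 45 minutes. Longer heating narrows the channels further.
5. Cool, sonicate in water for 30 minutes, and dry.
6. Calculate the mineral fraction as (final mass − initial mass)/final mass, and thickness as half the decrease in channel width. Expect around 6–8% and 10–30 µm.
7. Section a piece and threshold electron micrographs, looking for about 60% coverage.

The drainage account is a hypothesis, and the speed effect has only preliminary support. Check it in this die by varying speed at fixed force and heating, and work where mass gain levels off.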